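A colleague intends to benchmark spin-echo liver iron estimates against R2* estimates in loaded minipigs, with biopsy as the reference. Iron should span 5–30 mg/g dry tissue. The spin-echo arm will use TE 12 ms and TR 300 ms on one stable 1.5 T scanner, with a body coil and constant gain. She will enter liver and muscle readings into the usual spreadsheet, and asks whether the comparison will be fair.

Spin-echo intensities arise from tissue signal multiplied by an arbitrary scanner scale, which is why routine analysis divides liver by muscle. Yet in minipigs at her timing and iron range, that division lowers R² against biopsy by around 0.2, on at least one scanner of this field strength. It could handicap spin echo before the benchmark begins.

Her scale is steady, so she should regress ln(biopsy iron) directly on mean liver signal and exponentiate the predictions. Those estimates, specific to her scanner, coil and gain, are the ones to set against R2*.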